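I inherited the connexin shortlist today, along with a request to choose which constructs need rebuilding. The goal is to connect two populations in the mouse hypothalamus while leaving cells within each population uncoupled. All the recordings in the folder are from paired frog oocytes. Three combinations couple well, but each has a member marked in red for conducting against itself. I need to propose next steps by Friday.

Oocyte currents show what a connexin does in oocytes, and self-coupling there can be undetectable in mammalian cells. I therefore can't condemn these yet. Evidence for that mismatch is thin, so I can't clear them either. I'll screen docking in HEK293FT cells, check membrane localization, then patch self-pairings and partner pairings in Cx43/Cx45 knockouts against untransfected controls. If the partners couple and both self-pairings stay at background, with error bounds excluding a troublesome leak, that combination moves on to mouse controls. I'll rebuild whatever still self-couples in mammalian cells.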